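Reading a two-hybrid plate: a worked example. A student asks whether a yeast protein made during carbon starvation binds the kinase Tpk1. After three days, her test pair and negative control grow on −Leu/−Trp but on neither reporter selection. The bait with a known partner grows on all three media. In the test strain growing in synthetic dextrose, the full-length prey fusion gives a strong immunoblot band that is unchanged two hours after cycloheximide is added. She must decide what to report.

Most people would first compare the test spots with the controls and report that no interaction was detected. That is the correct course here.

Blank spots can mislead when the nutrients in the agar send one partner to the proteasome within minutes, leaving too little to activate the reporter. Such a pair calls for plates containing MG-132, with a little SDS for uptake. This student's prey, however, is abundant in fed cells and persists after protein synthesis stops. Although starvation induces the native protein, the fusion is stable, and an inhibitor would have nothing to rescue.

She should therefore score the plates she has. Comparable growth on −Leu/−Trp shows that the strains are viable and were spotted evenly. Growth of the positive control shows that the bait and both reporters work. She then reads the histidine and adenine selections separately, and on neither does the test pair outgrow the negative control. Her report should say that these fusions show no detectable interaction. As always, an unfavorable fusion orientation could conceal binding between the native proteins.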